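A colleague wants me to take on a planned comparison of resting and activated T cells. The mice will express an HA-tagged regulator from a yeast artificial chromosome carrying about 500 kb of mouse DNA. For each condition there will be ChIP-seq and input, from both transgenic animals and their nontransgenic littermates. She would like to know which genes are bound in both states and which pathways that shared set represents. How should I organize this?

The same 500 kb of added mouse DNA is present in both conditions. Any doubtful peaks it produces could appear twice and go straight into her shared set, looking reassuringly reproducible. With Atf3::GFP on a BAC in flies, the clone's home interval accounts for around a quarter of calls, despite subtraction of input and a control without the BAC. A yeast artificial chromosome may or may not do this, but it calls for the same count.

Before intersecting anything, I'll find the full extent of the insert. For each condition, I'll compare the peaks inside it with N × L/G, taking N as that condition's total, L as the insert length and G as the mappable mouse genome. I'll count the neighboring 500 kb windows too, in case this is simply a busy region.

Should there be a pile-up, I'll take those peaks out and try a second round of calling based on transgenic versus littermate ChIP/input ratios. Extra copies, the probable explanation, would cancel if they only multiply coverage. Better recovery of transgene chromatin would not. Losing the pile-up while keeping known sites elsewhere would therefore point toward copy number.

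Next I'd look for grounds to return individual peaks. I'd discover the regulator's motif using only peaks beyond the insert, then measure its chance match rate in random peak-sized windows within it. If that rate is low, peaks with the motif can return. This could still admit unbound sites and miss bound ones, so any peak that drives a pathway claim needs ChIP-qPCR. We'd use an antibody to the native regulator on littermate T cells, since transgenic cells might repeat the bias.

Peaks elsewhere that share no sequence with the construct can be intersected as usual. If the insert shows no excess, its peaks join them with a flag. If it does, only the supported ones join, and I'll send her a record of every peak kept or removed.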